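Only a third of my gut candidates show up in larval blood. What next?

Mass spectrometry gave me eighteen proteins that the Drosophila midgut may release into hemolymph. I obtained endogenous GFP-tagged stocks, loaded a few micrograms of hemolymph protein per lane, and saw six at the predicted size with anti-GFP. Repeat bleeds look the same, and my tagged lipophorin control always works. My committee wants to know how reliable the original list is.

Top answer: Run a panel of at least five known hemolymph proteins with tags like yours, and compare your six of eighteen with the panel's detection rate. Include scarce and processed proteins of various sizes. Lipophorin is so abundant that it says little about those, and this kind of blot can overlook half or more of what really circulates. The evidence for that number is slim, which is why you need your own.

Keep bleeding, loading and exposure the same throughout. Accept a band only if it repeats, fits the fusion size, is missing from untagged larvae and exceeds the leakage seen with intracellular GFP. Do not discard controls that fail, but troubleshoot if they all do.

Your sensitivity, s, is the proportion of controls seen, and an entirely correct list would give about 18 × s bands. If s were near one third, six would be just what you should expect. If nearly every well-matched control appeared, you would have reason to doubt the list. Tell your committee that a small panel gives only a rough estimate, and do not write off any missing protein because its transcript is abundant.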